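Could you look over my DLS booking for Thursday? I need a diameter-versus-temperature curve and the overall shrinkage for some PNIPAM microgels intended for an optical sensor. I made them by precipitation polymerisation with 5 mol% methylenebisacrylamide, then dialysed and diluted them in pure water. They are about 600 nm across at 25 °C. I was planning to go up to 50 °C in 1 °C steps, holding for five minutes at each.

Most people would start with a stepped scan, and here that is right. Slow steps can hide shrinkage when PNIPAM is uncrosslinked, because its hot size then depends on heating rate and the reduction needs a direct jump. Your methylenebisacrylamide crosslinks the chains into a network, and such microgels generally reach an equilibrium size at each temperature.

Run the programme as planned, checking that readings settle during each hold. Take the transition from the steepest part of the curve, and calculate shrinkage from the same run as 100 × (1 − hot diameter/cold diameter).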